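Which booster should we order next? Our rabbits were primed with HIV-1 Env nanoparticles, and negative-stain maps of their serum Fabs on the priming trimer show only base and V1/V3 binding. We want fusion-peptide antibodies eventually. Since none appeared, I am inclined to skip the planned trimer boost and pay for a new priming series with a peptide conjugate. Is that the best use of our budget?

Hold the order, because those antibodies may already be there. The priming trimer can miss gp41 responses that a related trimer reveals. Choose a stable one your rabbits never saw, with the same fusion peptide and good serum binding. Complex every rabbit's Fabs with each trimer separately, under identical conditions, then merge each animal's epitope lists. Fusion-peptide density on either probe means priming elicited that response, removing your reason to restart. If both are blank, confirm with an epitope-mutant binding assay before spending, since two probes can still miss antibodies.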